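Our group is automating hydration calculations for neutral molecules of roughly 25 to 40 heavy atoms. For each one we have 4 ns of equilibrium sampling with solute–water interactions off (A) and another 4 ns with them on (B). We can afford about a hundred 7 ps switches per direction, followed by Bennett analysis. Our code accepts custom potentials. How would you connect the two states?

I would use soft-core interactions together with enveloping distribution sampling. At that size and speed, plain linear mixing leaves water stranded inside the solute, and its belated escape wastes work.

For every molecule, compute the average μ and standard deviation σ of ΔU = U_B − U_A from both runs. Match the switching energy definitions and watch for singular overlaps dominating. Your custom potential is

U = −(kT/s) ln[(1−λ)exp(−sU_A/kT) + λexp(−s(U_B−E(λ))/kT)].

The customary positive s and fixed offset can create barriers here. Instead, take E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), with α = −10 as a first guess. This steers ΔU along a sliding target, pushing hardest where water is slowest to leave.

Run λ at constant speed each way, include E's variation in the work, and have the pipeline add E(1) to each A-to-B result.

Validation is limited to one force field, so tune α on a few molecules, looking for lower (⟨W_forward⟩ + ⟨W_backward⟩)/2 than linear mixing gives. Extend switches wherever forward and sign-reversed backward works hardly overlap.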